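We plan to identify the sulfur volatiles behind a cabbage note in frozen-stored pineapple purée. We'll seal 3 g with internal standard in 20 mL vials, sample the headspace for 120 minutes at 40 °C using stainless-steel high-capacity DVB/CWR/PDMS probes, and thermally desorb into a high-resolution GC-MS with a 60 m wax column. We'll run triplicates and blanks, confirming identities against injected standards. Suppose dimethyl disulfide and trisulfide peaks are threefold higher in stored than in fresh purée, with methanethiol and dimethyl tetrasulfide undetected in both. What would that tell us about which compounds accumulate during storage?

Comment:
We can be fairly comfortable about the peak identities, since accurate mass and injected standards should settle dimethyl disulfide and trisulfide, and blanks should expose carryover. A storage-related change in texture could alter release into the headspace, but both samples are already puréed, and the internal standard should absorb much of that. Competition for the sorbent is also an unlikely source of a threefold difference with high-capacity probes.

Our harder question is whether the vial still holds the same compounds after two hours at 40 °C. Methanethiol oxidises readily to dimethyl disulfide, and with hydrogen sulfide or another sulfur donor it can also give the trisulfide. We are providing air, time, a steel surface and porous carbon, followed by hot desorption. If stored purée contained more methanethiol, our sampling could consume it and deliver larger disulfide and trisulfide peaks, although labs report mixed results on whether probes like ours do this. Triplicates would reproduce that conversion, blanks would lack the precursor, and injected standards would correctly identify the products without revealing where they formed.

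Would the missing compounds help us choose? Undetected methanethiol fits true absence, but it also fits efficient conversion or poor trapping of such a volatile gas. Missing tetrasulfide does not clear the method either, because it would probably be a minor product and decomposes easily when heated. Even the smell cannot decide, as the thiol and both detected sulfides can all suggest cabbage.

We would read the result as good evidence that storage increases some combination of these sulfides and their precursors, leaving open which ones accumulate in the purée. Conversion is a substantial risk rather than an established fact, but we are confident this design cannot exclude it. Before naming the culprits, we will spike fresh purée with methanethiol, ideally deuterated, and take it through the whole procedure to see whether it emerges as the two sulfides. We will also measure the thiol in fresh and stored purée by derivatising it in the cold, before it has time to oxidise.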